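Lung lavage is meant to rank fibres by the inflammation they cause: rinse an exposed mouse's lungs and count the immune cells that emerge. Long mineral fibres can give modest counts despite severe damage, possibly because congested areas release few cells. Sections of unwashed lung provide the cross-check. My general note is that a method which collects only loose material can miss whatever is stuck.

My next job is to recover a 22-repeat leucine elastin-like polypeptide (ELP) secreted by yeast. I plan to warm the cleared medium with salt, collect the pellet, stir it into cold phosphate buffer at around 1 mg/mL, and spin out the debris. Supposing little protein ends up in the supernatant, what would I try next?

I too would be judging the whole by what comes free, and that undercounts anything held back. My supernatant corresponds to the lung wash, and my debris to the unexamined tissue. I could waste weeks improving secretion while throwing good product away. The analogy only tells me where to look, since a pellet, unlike a lung, might be coaxed into releasing its contents.

The particular fact I need is that short, hydrophobic ELPs can persist as aggregates well below their assembly temperature, although longer relatives redissolve easily. Leucine chains near 20 repeats are candidates, especially above roughly 0.4 mg/mL. Reports conflict, and my yeast product may differ, so I'll first run the debris beside the supernatant on a gel. If the ELP is there, I'll warm only long enough to aggregate it, spin promptly and chill immediately. I'll allow over 2.5 mL of cold buffer per milligram, bath sonicate on ice for 30 minutes before the cold spin, and repeat the gel.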